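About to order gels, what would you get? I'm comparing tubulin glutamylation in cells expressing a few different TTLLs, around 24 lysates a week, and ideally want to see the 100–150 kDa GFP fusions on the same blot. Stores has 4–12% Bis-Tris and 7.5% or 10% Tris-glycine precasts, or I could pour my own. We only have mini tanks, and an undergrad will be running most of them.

I'd get the 4–12% Bis-Tris in 15-well format. They resolve both tubulin and your fusions, keep well, and spare your undergrad the pouring. Two gels fit 24 lysates plus ladders and controls, so order about 12 a month to cover repeats.

1. Check that the cassettes fit your tanks.
2. Order MOPS running buffer and LDS sample buffer too, as Tris-glycine running buffer won't work properly.
3. Run at 180 V for about an hour, then wet transfer with 10% methanol to help the fusions out.
4. Cut at 75 kDa, probing for GFP above and glutamylation below.

The 10% Tris-glycine is fine if cost matters. I'd only pour your own to separate α- from β-tubulin, which works best with low-purity SDS. That's worth doing if your set includes TTLL11: in HEK293T cells, at least, it also modifies an unidentified protein running between them, inflating the apparent tubulin polyE signal. Locate α and β with their own antibodies and exclude any middle band.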